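Seven conserved genes are all that standard sequence typing reads in Staphylococcus aureus. Purchased mice can already carry a strain that matches your experimental one at all seven. You recover their resident bacteria, count them as yours, and may declare a failed colonisation a success.

Now take Aldh1l1-CreERT2, a mouse line known for deleting genes in the brain's astrocytes. Its marker also appears in Schwann cells around tongue nerves, so an effect arising there could be credited to astrocytes. In each case, a familiar identifier has an unexpected second owner.

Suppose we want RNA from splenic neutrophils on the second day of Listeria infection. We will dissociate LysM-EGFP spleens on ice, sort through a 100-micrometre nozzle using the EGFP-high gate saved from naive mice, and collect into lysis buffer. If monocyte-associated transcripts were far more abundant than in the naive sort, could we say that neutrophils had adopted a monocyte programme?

Notice that admission to our tube rests on one criterion, established in a different physiological state. Whatever else now meets it will have its properties assigned to the intended cells. The bright gate is our sequence type, and monocytes, like those Schwann cells, may be the real source of the effect. We could announce reprogramming when we had merely sorted a mixture.

And we have specific grounds for doubt. During established Listeria infection, splenic neutrophils and inflammatory monocytes lose their resting difference in EGFP, and their histograms nearly coincide. So sort CD11b-positive cells by surface staining: Ly6G-positive and Ly6C-intermediate for neutrophils, Ly6G-negative and Ly6C-high for monocytes. Record EGFP at identical settings in both groups to see what the old gate would have collected. Credit the transcripts to neutrophils only if they persist in the antibody-defined fraction.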